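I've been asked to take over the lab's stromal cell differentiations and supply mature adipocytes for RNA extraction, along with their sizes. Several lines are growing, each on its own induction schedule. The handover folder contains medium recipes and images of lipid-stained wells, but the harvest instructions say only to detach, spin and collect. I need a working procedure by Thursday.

Which part am I meant to collect? With tissue fat I'd take the top, but here that could mean throwing away the very cells I want. For OP9 six days into induction, I should expect a pellet containing everything from progenitors to adipocytes, roughly 7–40 µm, many of them wider than 35 µm. Floating adipocytes are possible with C3H10T1/2, human marrow stromal and mouse ear mesenchymal cultures. Since the reason is unknown, I have to look at both ends of every tube.

The images won't decide it. Flotation needs about 40% lipid by volume, and cells can look packed before reaching that.

First, I'll mix each suspension and keep an unspun sample as my baseline.

Second, I'll centrifuge gently and save all of it, checking the sediment, the liquid and its surface for fatty cells with nuclei.

Third, I'll set the pellet's counts and size distribution beside the baseline. If it's short of cells above 30 µm, I'll hunt through the upper fractions and watch for free lipid from broken cells.

Fourth, I'll define maturity using diameter plus droplet morphology, since staining alone would admit many small cells.

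Fifth, I'll choose the purification. A floating layer gets collected and washed. Sunken adipocytes, or any request for defined sizes, call for gentle size sorting. Our fluorescence sorter could lose around half the large OP9 cells even at low pressure, whereas deterministic lateral displacement through a pillar array should retain over nine tenths.

Sixth, I'll calibrate that array on our cultures, starting for OP9 with 42 µm gaps and a one-fifteenth row shift for a 19 µm cutoff. The input needs stirring and filtering, and the output needs a soft spin because it emerges about fortyfold diluted.

Evidence on complete recovery is thin for both pellets and floating layers. I'll redo the baseline comparison for each line, extended induction or denser medium.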